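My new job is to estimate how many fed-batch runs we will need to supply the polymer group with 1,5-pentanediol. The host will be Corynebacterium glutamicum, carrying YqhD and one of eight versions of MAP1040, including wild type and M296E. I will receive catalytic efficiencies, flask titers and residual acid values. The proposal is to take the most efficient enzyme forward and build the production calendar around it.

M296E is in that set, and an efficiency ranking would throw it out. It has only a tenth or so of the wild-type kcat/Km and shows nothing special in flasks. Yet in this host, batch fermentation gives about one and a half times the titer, twice the cell density and no remaining acid. I could end up scheduling around the wrong strain.

I need duplicate batches of wild type, wild type behind a weaker promoter, and M296E, sampled throughout for diol, acid, biomass and chemically trapped aldehyde. If both low-activity strains come out ahead, a spread of activities from the remaining variants is worth trying. I would admit any with flask titer inside wild-type scatter, even with acid left over.

I cannot simply extend batch numbers to feeding, either. With YqhD, the M296E lead narrows, the culture stalls and acid collects. Swapping in GOX1801 removes the acid and about doubles fed-batch titer, which would roughly halve my run count.

I will book the six batches, start the GOX1801 construct, and base the calendar on the winner's confirmed fed-batch titer.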